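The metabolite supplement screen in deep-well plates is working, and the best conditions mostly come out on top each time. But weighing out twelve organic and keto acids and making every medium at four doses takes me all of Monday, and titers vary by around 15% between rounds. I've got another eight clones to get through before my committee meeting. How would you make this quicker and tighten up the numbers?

Stop weighing weekly and freeze ready-made dosing plates. Make each acid at 20 times its top dose, solubility permitting, then neutralize and sterile filter. Dilute into a master plate and store single-use copies at -80°C, enough for all eight clones plus repeats. Monday then becomes thawing a plate and transferring 50 µL into 950 µL of culture. Make oxaloacetate or acetoacetate fresh if you use them, since both decarboxylate readily.

For tighter numbers, keep the medium lot, seed culture age and seeding density constant, and express titers relative to four to six vehicle controls scattered across each plate. Your fairly stable rankings suggest that much of the 15% will cancel out.

Run one previous clone alongside the first new ones. If its ranking holds, drop to the two most informative doses.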